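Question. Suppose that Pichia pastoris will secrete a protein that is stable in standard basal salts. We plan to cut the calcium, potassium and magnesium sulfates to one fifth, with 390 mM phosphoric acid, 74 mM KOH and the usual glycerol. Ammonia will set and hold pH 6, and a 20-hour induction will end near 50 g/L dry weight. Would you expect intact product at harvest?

Model answer. Thinning a medium can remove a nutrient that nobody meant to restrict, and the damage is then blamed on something else. Stress attributed to maternal separation in early-weaned mice, for instance, possibly comes from a protein-poor gel diet. When all of Pichia's basal salts are cut to one fifth, abrupt proteolysis can destroy the product, perhaps through nitrogen starvation, so that recipe needs about 5 g/L ammonium chloride from the start.

That shortage, however, requires diluting the phosphoric acid, whose neutralization brings in the starting ammonium. Here the acid is at full strength, giving about 1.1 × 390 − 74 = 355 mM ammonium, which is the standard reserve. I would expect intact product, and would run the culture as planned, with ammonia as its only nitrogen source.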